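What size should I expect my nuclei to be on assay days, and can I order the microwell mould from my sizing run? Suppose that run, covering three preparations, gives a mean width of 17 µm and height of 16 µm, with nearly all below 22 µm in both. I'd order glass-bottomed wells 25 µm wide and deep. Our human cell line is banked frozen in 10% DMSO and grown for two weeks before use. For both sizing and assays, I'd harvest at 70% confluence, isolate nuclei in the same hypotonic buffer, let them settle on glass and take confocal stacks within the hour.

A sizing run predicts assay dimensions as long as the nuclei you measured were in the same state as those you will load. Isolated nuclei swell or shrink with ionic conditions, so a figure taken from intact cells or fixed samples could mislead you. Yours comes from the same hypotonic buffer, on glass, within the same hour after isolation, which means that swelling and any flattening on settling are already included.

Growth state could shift the distribution, since nuclear size follows the cell cycle, but you harvest at 70% confluence in both cases. Freezing and DMSO can disturb cell volume, yet those effects should be long gone after two weeks of growth, and the nuclei themselves are isolated fresh. Three preparations also give you some coverage of ordinary variation between isolations.

Confocal height is the less certain measurement, because axial distances are most accurate when the immersion medium matches the sample. With an oil objective and aqueous buffer, though, the usual error makes objects look taller, which would leave you extra clearance. A height of 16 µm against a width of 17 µm is also just what you would expect of a nearly round nucleus resting on glass, so nothing suggests a distortion large enough to alter the order.

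For fit, the upper end of the distribution matters more than the mean. Nearly all your nuclei are below 22 µm in both directions, leaving at least 3 µm to spare in a 25 µm well. Two typical nuclei would need about 34 µm side by side or 32 µm stacked, so the dimensions favour single occupancy too. An occasional oversized nucleus may be excluded, but your measurements suggest there will be few.

Expect nuclei about 17 µm wide and 16 µm high on assay days, and order the mould for wells 25 µm wide and deep.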